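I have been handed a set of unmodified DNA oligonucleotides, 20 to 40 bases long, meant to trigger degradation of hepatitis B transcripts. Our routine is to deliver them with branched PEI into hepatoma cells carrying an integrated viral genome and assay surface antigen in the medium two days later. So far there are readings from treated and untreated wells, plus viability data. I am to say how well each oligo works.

My first question is what to divide by. Untreated wells would flatter these oligos, because short DNA and branched PEI together can suppress secreted HBsAg regardless of targeting. Viability, HBeAg, viral RNA and even intracellular HBsAg can look normal meanwhile.

I will start by setting expectations by length. At 30 to 40 bases, I could lose half the signal or slightly more to the complex alone. At 20, I expect the loss to depend on dose, and at 10 I would expect none.

Next comes the essential part. Each candidate needs a non-targeting complex with the same length, strandedness, backbone, dose and PEI-to-DNA mass ratio. Scrambling will not abolish the suppression, which is why a scramble can measure it. I cannot substitute free oligo, polymer alone or a plasmid complex, since none shows the effect.

I will titrate each control beside its candidate. For longer oligos the background can be nearly flat across doses, so using less may not help.

Then I will repeat the delivery with another reagent and verify entry with a fluorescent oligo. I would rather continue with a carrier whose control sits near untreated values.

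For each dose, specific knockdown is 1 − T/C, with T the targeting signal and C the matched control signal. Supposing T were 20% of untreated and C were 40%, I would credit the sequence with 50% rather than 80%. The formula assumes multiplying effects, so both percentages go in my report.

Finally, I will measure viral RNA and HBeAg. A working candidate should reduce its transcript relative to its control and remain active in the second carrier. I will not normalize to HBeAg until I know it is stable here, since it can also fall in infection and plasmid-based models.

These expectations rest on limited evidence and the mechanism is unproven, so my own control wells will set the baseline.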